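Cells start responding to us well before we start measuring them. Take T cells in the membrane around a mouse's brain. Free them with enzymes before stimulating them, and reportedly fewer live than if you stimulate the tissue whole, possibly because one insult leaves them unfit for the next.

Or take vessel cells given a plasmid. They often make little of its protein, probably because the incoming DNA trips an immune alarm. Briefly inhibit the alarm's enzymes and expression rises. In both examples, an apparent shortcoming of the cells seems to be our own doing.

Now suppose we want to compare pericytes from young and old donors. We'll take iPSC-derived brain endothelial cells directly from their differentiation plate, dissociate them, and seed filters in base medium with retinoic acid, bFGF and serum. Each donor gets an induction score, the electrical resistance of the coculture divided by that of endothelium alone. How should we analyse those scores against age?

Look at the denominator. Those cells have just been uprooted, like the T cells, and their resistance, like the plasmid's output, understates what they can do. We happen to know that it can be halved, and that pericytes can bring it back. So a score of two may contain no induction whatever. An age trend might only tell us whose pericytes are better at first aid.

As with the plasmid, a temporary drug helps, though through a different pathway. Put 10 µM Y-27632, a ROCK inhibitor, in the seeding medium, even for cells that have never seen a freezer. Take it away at 24 hours, before the pericytes arrive. Then calculate scores against those protected monocultures, and show the absolute resistances beside any trend with age.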